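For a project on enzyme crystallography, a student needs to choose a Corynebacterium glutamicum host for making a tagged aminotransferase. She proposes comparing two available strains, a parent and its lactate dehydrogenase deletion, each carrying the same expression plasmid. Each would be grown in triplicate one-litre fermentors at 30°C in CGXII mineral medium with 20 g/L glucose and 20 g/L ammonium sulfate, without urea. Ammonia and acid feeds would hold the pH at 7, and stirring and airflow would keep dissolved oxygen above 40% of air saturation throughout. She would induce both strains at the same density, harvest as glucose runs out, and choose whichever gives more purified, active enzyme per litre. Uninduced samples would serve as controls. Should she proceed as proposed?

What she needs is enough good enzyme to crystallise, and purified, active enzyme per litre measures that directly. So I am looking for something that would make the ranking misleading when she grows the winner again.

The comparison leans on both strains really being aerobic. If they weren't, the parent would divert glucose into lactate, the deletion strain would handle its excess reducing power differently, and the ranking could reflect aeration. C. glutamicum does make lactate when oxygen runs short, as can happen in dense shake flasks. Here, though, oxygen is held above 40% throughout, and a stirred litre is unlikely to hide large starved zones. That account doesn't survive. I would expect the deletion to make little difference, but a near tie still answers her practical question.

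Does omitting urea matter? In ordinary CGXII it supplies nitrogen and helps offset acidification. Her feeds control the pH, and 20 g/L ammonium sulfate provides about 4 g/L nitrogen. The roughly 10 g/L of dry biomass I would expect from that glucose needs only a little over 1 g/L. Nitrogen is ample, so different ammonia additions should not favour either strain.

Could the harvest point bias things? If one strain consumes glucose faster, it gets less time after induction. But both are induced at the same density and receive the same carbon, and yield from that batch is exactly what she is choosing on. Harvesting at exhaustion also avoids comparing a growing culture with a long-starved one.

I also wonder about native aminotransferases inflating the activity, but tag purification should remove most of them, and the uninduced samples indicate the background. Cofactor loss during purification could lower activity, yet I see no reason for it to differ between these closely related hosts. Triplicate fermentors may miss a small advantage, but one that small would hardly affect a crystallography project.

I am confident that the design suits the decision. She should proceed as proposed, and if the yields are indistinguishable, either strain will do.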